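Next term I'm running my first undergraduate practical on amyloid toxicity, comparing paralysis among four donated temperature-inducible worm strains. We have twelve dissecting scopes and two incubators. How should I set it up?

Set one incubator to 16°C for growth and the other to 25°C for induction, and stagger the upshifts so students can see a whole time course in one session. Paralysis usually develops around a day or more after upshift, so you will do the timed preparation beforehand.

First get the full genotypes from the donor. Check whether one strain is a no-Aβ control and whether the markers match, because rol-6 rollers tend to paralyze later than intestinal GFP strains with the same Aβ construct, which students could mistake for lower toxicity. Compare each test strain with a wild-type Aβ strain carrying the same marker. CL4176 and its no-Aβ control CL802, both from the CGC, make a dependable reference pair for rollers.

Keep stocks fed and clean for at least two generations. About three days before class, let ten adults lay for two hours on each seeded 60 mm plate, aiming for 30 to 50 eggs, then remove them. Grow for about 48 hours at 16°C and upshift as L3s. Stagger the egg lays too, so batches are the same age at upshift and reach roughly 20, 24, 28 and 32 hours during class. Pilot this a month ahead and adjust to your strains, as GFP lines may need an earlier first point. Spread plates in a single layer, since stacks warm slowly, and check both incubators with a thermometer.

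With a pair of students per scope, give each pair all four strains, coded, at one time point. That makes 48 plates, with three per strain per time, plus spares and uninduced controls. Start with ten minutes of practice on a shared definition: a paralyzed worm cannot move its body after a gentle prod, although its head may still move. A cleared halo of bacteria around the head is a helpful clue. Have everyone score within the same half hour, then swap plates to measure scorer agreement and pool the counts into curves.

Record videos and keep the counts from your pilot, so the class still has something to analyze if the timing slips.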